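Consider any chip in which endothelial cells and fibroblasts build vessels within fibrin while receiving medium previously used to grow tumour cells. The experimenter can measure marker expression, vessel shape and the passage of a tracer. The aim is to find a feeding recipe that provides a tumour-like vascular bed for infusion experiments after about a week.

Most people would mix the media equally, or take whichever proportion maximises a tumour marker. To see why both fall short, follow how each measurement arises.

Marker signal comes from individual cells responding to secreted factors, so it can keep increasing with dose. Tracer passage requires an unbroken lumen across an anchored gel. The same medium sustains sprouting and widening, which in excess compromise that structure. Expression can therefore improve while perfusion fails, and only flow through the chip can identify a usable dose.

Reasoning alone cannot locate the boundary. Sparse, qualitative experience puts the working fraction near one-third, with unreliable flow from one-half upward. For feed volume V, use V/3 conditioned medium and 2V/3 fresh medium from 48 hours, with retained supplements at normal final concentrations.

That value presupposes removing supplemental VEGF and FGF at 24 hours, so begin there. It does not follow that removal is essential, since unconditioned beds can perfuse without it. Cross both schedules with zero, one-third and a lower fraction, then judge shape and dextran transit on day seven.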